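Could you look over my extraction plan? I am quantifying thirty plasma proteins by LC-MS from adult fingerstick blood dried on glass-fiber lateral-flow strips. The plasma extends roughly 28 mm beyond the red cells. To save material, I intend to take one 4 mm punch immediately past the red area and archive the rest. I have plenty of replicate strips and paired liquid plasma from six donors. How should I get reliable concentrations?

Your punch would sit entirely within the 5 mm next to the red cells, where protein yield per area can be nearly twofold that of the remaining plasma. Expect inflated values across the panel, however clean the disc looks.

Start by slicing three strips from each of two or more donors into successive 5 mm lengths, and find where raw recovery per area settles. This matters because the suggested window has been examined on very little material.

Unless your profile disagrees, leave out the first 5 mm and extract everything from there to 20 mm. That long, fixed piece averages over the mild decline that remains. Use your paired plasma to calibrate its area as a volume.

Then look for replicates in which all proteins deviate together. Correct those offsets with response × (mean total protein across strips / that strip's total protein), saving raw numbers to preserve donor differences.

Finally, confirm that each target's coefficient of variation is under 20%, and inspect its strip-to-liquid ratios across donors, since overall correlation can mask bias.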